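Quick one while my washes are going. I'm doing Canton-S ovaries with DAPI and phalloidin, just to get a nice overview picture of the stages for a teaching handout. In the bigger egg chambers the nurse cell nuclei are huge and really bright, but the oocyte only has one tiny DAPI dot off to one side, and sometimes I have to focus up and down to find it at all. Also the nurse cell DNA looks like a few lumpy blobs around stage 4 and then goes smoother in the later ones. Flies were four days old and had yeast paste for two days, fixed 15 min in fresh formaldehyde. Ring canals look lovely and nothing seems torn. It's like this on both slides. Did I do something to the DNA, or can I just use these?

You can use them, because that is just how healthy ovaries look. Nurse cells copy their genome many times without dividing, so they are huge and bright. The oocyte is arrested in meiotic prophase, with its chromosomes packed into a tiny karyosome that easily falls outside the focal plane.

The lumps are normal too. Nurse cell chromosomes form about five blobs around stages 4 to 5, then disperse by stage 6, which makes a nice staging landmark to label on the handout.

For the picture, take a short z-stack and project only the slices around the karyosome. Brightening the midtones will help it show beside the nurse cells, and an arrow will save your students the same hunt.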